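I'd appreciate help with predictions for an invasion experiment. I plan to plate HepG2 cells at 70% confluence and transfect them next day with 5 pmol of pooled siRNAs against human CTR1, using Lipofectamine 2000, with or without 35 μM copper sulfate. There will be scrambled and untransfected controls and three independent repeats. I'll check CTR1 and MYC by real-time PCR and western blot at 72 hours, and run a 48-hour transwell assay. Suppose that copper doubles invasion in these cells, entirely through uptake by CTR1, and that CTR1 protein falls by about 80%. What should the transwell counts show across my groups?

The main thing to consider is how an 80% loss of protein translates into copper uptake. The remaining CTR1 will still work, and 35 μM is above its low-micromolar half-saturation range, although serum binding reduces the available copper. If invasion responds roughly in proportion to uptake, a fifth of the copper effect remains. If the response saturates, more will remain. To hide the knockdown altogether, though, a fifth of the transporter would have to deliver a fully effective dose, which is less likely than a partial response.

Timing could also leave some effect behind. Copper added at transfection can enter before CTR1 protein has fallen, and cells seeded into transwells immediately would begin invading with their transporter intact. Hepatic cells buffer and export copper, so I would expect early exposure to soften the difference without erasing it. Adding copper and starting the transwells about 48 hours after transfection would minimise this and put your 72-hour blot in the middle of the assay.

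The pool could in principle also hit CTR2, but the two transcripts have limited sequence similarity, making substantial cross-silencing unlikely. Since you are supposing that the whole copper effect runs through CTR1, it would not change this prediction anyway.

Setting scrambled cells without copper to 1, you should see about 1 in untransfected cells and about 2 in both control groups with copper. CTR1 knockdown without added copper should be near 1, or somewhat lower if basal invasion depends on copper from the medium. Knockdown with copper should be well below the copper-treated controls, at roughly 1.2 to 1.5 times its own no-copper baseline. The key result is that copper's fold stimulation shrinks markedly after knockdown, and a small remaining increase would be consistent with the CTR1 you have left.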